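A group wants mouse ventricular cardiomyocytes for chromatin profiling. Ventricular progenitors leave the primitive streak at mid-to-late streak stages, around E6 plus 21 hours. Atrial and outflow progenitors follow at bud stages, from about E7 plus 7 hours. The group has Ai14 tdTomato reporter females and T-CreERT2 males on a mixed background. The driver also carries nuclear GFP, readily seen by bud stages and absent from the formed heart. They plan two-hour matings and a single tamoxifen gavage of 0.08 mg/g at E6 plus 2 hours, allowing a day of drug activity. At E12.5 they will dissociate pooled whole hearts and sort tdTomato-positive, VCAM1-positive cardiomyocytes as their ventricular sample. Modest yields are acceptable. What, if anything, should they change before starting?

A gavage at E6 plus 2 hours, with a day of activity, labels cells until about E7 plus 2 hours. That covers ventricular ingression and ends five hours before the atrial and outflow progenitors leave. The purity of the sample rests on those five hours.

Two-hour matings narrow the time of conception, but they do not synchronise development. Littermates can differ by half a day around gastrulation, particularly on a mixed background, so I expect some embryos to reach bud stages while the drug is active. Tamoxifen also fades gradually, and the clear GFP at bud stages suggests plenty of recombinase to respond to what remains. Cells need only express T to be marked, even if they leave the streak later.

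A much lower dose would shorten that tail, and a much higher one would prolong it after ventricular labelling had levelled off. Dosing much earlier would widen the margin but miss slower embryos. Modest yields make either reduction in late exposure affordable, yet neither removes the spread in stage. The most advanced embryos could still contribute the most red cells to the pool.

Would the sort rescue this? VCAM1 should exclude most non-myocytes, but it also marks atrial myocytes. GFP cannot identify the late cells because it has gone from the heart, which also means that continued driver activity there is little worry. Staging embryos by GFP would require removing them days before harvest. Some tamoxifen-independent Ai14 recombination is possible, but I expect it to matter less than the timing overlap.

By E12.5, however, the chambers are plainly distinguishable under a dissecting microscope. Dissociating whole hearts throws away that information, and in bulk chromatin an atrial contribution could pass for accessibility of atrial genes in ventricular cells.

I would therefore change the harvest, cutting away the atria, atrioventricular canal and outflow tract before pooling, while keeping the gavage and sort. I would check the first sorted preparation for atrial transcripts such as Nr2f2 and Sln against the removed atria. I cannot say how contaminated whole hearts would be, but I am confident that trimming is worth the small loss of cells.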